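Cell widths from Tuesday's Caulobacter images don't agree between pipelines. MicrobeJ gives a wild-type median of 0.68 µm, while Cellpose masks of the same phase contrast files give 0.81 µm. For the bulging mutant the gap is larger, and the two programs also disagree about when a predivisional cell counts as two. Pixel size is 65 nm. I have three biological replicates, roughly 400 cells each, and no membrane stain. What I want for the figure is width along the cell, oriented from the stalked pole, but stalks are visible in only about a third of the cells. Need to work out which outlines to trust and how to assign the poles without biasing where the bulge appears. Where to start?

I'll start with MicrobeJ's subpixel contours for width and use Cellpose to find cells. The 0.13 µm gap is exactly two pixels, or one per side, which suggests different edge conventions. Neither is ground truth in phase contrast, and the halo changes with thickness, so I can't subtract a constant from the mutant.

First I'll overlay both outlines on about 30 cells per strain, with perpendicular intensity profiles through bodies, bulges and constrictions, using the halfway point between cell and background as a consistent edge. If MicrobeJ clips or rejects bulges, I'll loosen its width, shape and smoothing limits. If it still fails, I'll take midlines from Cellpose and measure edges from the profiles. Should absolute width matter, one session with FM 4-64 on both strains would provide an independent check.

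For division, I'll apply one rule to both strains: a cell counts as one until a clear intensity gap separates the daughters. Constricted cells get their own panel so that the neck doesn't distort the average.

Poles should come only from visible stalks, ideally scored before I see the width profiles. Orienting by the fatter end would manufacture asymmetry, and the rule that the stalked compartment is longer may fail in the mutant. A third still leaves about 130 cells per replicate, enough for the main figure. That subset excludes swarmers and probably favors older cells, so I'll compare its lengths, maximum widths and bulge distances from midcell with the rest, and report the fraction scored per strain. If they differ at matched lengths, I'll limit the claim to visibly stalked cells or reimage with fluorescent DivJ to mark the pole.

The figure will show width at 50 positions along normalized length, averaged within each replicate, with all three curves visible. Beside it goes bulge distance from midcell for all cells, which needs no orientation. If both pipelines put the bulge in the same place, the offset doesn't affect that conclusion.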